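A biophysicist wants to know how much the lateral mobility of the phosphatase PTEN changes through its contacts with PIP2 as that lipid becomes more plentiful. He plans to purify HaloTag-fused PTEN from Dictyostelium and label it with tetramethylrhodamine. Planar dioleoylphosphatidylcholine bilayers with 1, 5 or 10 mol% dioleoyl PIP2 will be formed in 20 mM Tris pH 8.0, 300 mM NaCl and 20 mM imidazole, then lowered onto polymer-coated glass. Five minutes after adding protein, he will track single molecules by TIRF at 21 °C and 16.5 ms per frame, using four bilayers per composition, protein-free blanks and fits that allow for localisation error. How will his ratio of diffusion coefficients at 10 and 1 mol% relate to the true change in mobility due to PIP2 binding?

We can picture PTEN's mobility as depending on its lipid contacts and on the viscosity of the membrane it drags them through. If extra PIP2 made the bilayer more viscous, we would wrongly credit that slowing to binding. But both lipids have dioleoyl chains, the membrane is far above its melting transition, and we are replacing only nine molecules in a hundred. There are no added divalent cations to bridge headgroups, either. As a rough estimate, background mobility might shift by ten percent or less, which matters only if the PTEN effect is similarly small.

We should also ask whether 300 mM NaCl weakens binding so much that the 1 mol% tracks become unrepresentative. Screening will probably make visits fewer and shorter, but that chiefly costs us data. Unbound protein moves a couple of micrometres per frame and leaves the evanescent field far too quickly to form tracks. We are therefore measuring molecules bound for at least a few frames, in the same buffer at each composition. The blanks reveal fluorescent contaminants, and the fits keep localisation noise from inflating the slower coefficient.

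His ratio should thus be close to the true binding-related change in mobility under these conditions. We would expect it to fall below one if PTEN engages more PIP2 at 10 mol%, and a substantial fall can reasonably be attributed to those contacts.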